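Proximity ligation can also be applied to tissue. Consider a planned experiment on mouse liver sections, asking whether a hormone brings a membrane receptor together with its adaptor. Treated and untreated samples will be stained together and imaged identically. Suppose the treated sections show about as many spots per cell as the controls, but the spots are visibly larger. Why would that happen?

Enlargement without a detectable rise in number is known for STIM1 and Orai1 in cultured cells, although laboratories' results differ. Its cause is unsettled: neighbouring signals may fuse, or additional spots may go uncounted. With any proteins, signals too close to resolve register as one, so a missed response is a risk in liver too.

Test this with known positive, negative and single-antibody sections, measuring count, intensity and mean area (total spot area divided by count). Choose the most reproducible discriminator beforehand, report all three, and do not infer unchanged association from number alone.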